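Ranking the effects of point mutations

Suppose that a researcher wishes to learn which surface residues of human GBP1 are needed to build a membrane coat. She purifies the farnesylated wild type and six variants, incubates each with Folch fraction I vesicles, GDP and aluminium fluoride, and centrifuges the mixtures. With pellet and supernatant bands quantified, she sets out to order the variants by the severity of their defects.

Activated GBP1 sediments whether or not it is attached to a membrane. Beside Folch vesicles, even the wild type goes mostly into soluble discs and stacks that enclose its farnesyl groups. A ranking from these gels would therefore chiefly reflect self-assembly.

The remedy is to begin with a membrane that the wild type coats. Brain polar lipid extract is the first choice, and Folch with 25% cholesterol also permits binding. Supplements of phosphatidylserine or PI(4,5)P2 are ineffective despite their negative charge. This pattern is not consistent across laboratories, so confirm it with wild-type protein on your own stocks.

Label each protein near its C-terminus with Alexa Fluor 488, and use 0.5 mg/ml vesicles containing 0.5% rhodamine-PE. Excite at 495 nm, remove the directly excited acceptor signal, and find the increase in I590/(I590 + I520) upon activation. Titrate through the wild-type plateau, around 10 µM on polar extract, and compare the curves at matched labelling. Finally, examine each variant by negative staining. Call it coat-competent only when a FRET increase accompanies a fringe tracing the vesicle.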